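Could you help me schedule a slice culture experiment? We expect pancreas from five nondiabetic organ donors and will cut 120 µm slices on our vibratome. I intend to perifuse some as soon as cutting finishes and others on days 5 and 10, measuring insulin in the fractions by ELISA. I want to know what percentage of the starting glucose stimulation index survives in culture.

Each index comes from dividing insulin release in high glucose by basal release, and your percentage then divides a late index by the starting one. Anything that lowers the starting index therefore inflates every percentage. Human slices score lower on cutting day than after a day in culture, and even lower than ten-day cultures, so your schedule could show over 100% retention while hiding a decline.

1. Give the baseline slices 24 hours in culture before perifusion. This is the change that matters most, although the ideal interval is unsettled.
2. As a starting setup, put up to three slices in 1 mL of medium per coated 35 mm gas-permeable perfluorocarbon dish, at 30 °C in 21% oxygen. Include 5.5 mM glucose, 100 µg/mL soybean trypsin inhibitor, and 10 µg/mL each of aprotinin and chymostatin. Replace the medium every 8–12 hours. These conditions come from long-term culture and haven't been shown to improve first-day recovery. Ordinary transwells may do.
3. Before every run, preincubate for 60–90 minutes at 37 °C in Krebs buffer with 3 mM glucose, then flush for 90 minutes. Washing alone doesn't seem to substitute for the day of rest.
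4. Calculate retention as 100 × later index ÷ 24-hour index within each donor, since donors differ widely.
5. Present absolute basal and stimulated insulin too, so readers can see which part of the ratio moved.

The low early index might reflect passing stress from cutting, or insulin escaping from damaged cells into the basal fractions. Neither explanation is established, and the rest helps your comparison under both. Avoid claiming that either timing better represents secretion in the donor.

Take any starting viability stains and histology samples on cutting day, and book the first perifusion for 24 hours later.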